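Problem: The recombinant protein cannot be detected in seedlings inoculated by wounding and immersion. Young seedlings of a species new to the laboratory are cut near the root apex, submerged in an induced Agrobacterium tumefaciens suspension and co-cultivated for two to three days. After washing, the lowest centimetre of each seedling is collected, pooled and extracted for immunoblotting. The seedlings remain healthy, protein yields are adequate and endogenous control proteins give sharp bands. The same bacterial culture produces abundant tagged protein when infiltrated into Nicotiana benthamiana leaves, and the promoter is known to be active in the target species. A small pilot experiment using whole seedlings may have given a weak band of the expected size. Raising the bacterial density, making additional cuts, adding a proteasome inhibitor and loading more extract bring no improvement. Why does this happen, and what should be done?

The likeliest explanation is that the wrong tissue is being collected. Immersion exposes the whole seedling, and the wound site does not predict where the transgene is expressed. In young ice plant seedlings, for example, cutting the root tip helps transformation by EHA105, yet expression is mainly in the cotyledons, with little or none in roots. The possible band from whole seedlings fits this, as does the failure of more bacteria, cuts and extract to help.

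The pattern may differ with species and strain. To check, keep the root cut, divide inoculated seedlings into cotyledons, hypocotyl, upper root and the lowest centimetre, and blot each beside whole seedlings, an empty-vector control and the N. benthamiana extract. In parallel, stain intact seedlings inoculated with intron-containing GUS, which reveals transformed cells without bacterial background. Then harvest only where expression is strongest, since the other organs dilute the protein.

If staining shows only a few cells at the wound, the protein is being diluted by untransformed tissue. Collect just the terminal 1 to 2 mm from more seedlings, or enrich by immunoprecipitation through the tag.

If staining is poor everywhere, delivery is limiting. Try younger seedlings or a few minutes of vacuum infiltration at an OD600 of about 0.5 with 200 µM acetosyringone and 0.005% Silwet L-77, co-cultivate near 22 °C, and compare another strain, such as AGL1 or EHA105. Should root expression be essential, A. rhizogenes hairy roots are the best fallback.

Protein instability becomes worth pursuing only if GUS is strong and the same tissue contains the transgene transcript but gives no band.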